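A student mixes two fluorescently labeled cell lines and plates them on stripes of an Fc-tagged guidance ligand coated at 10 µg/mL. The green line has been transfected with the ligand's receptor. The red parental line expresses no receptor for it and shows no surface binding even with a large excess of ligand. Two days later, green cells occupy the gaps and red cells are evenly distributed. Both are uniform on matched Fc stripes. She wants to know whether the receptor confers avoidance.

Question 1. When can an even distribution conceal a response?

It can do so when cells detect a cue but receive too little to halt. Stopping one population may take more protein than repelling another, so potentially responsive cells should be tested at about five times the standard concentration before being called indifferent.

Question 2. Does that concern apply to the red cells?

It does not, because they have no receptor and fail to bind the ligand even in excess. There is no weak detection for a heavier coating to strengthen. Their uniform spread is what a negative control should show, and the standard dose is adequate for her question.

Question 3. How should she finish the analysis?

She should count each color separately and divide by the areas on and off the stripes to obtain densities. Preference is then D_on/(D_on + D_off). If independent cultures consistently put green cells below 0.5, with red cells and Fc controls near 0.5, she can conclude that the receptor confers avoidance in this line.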